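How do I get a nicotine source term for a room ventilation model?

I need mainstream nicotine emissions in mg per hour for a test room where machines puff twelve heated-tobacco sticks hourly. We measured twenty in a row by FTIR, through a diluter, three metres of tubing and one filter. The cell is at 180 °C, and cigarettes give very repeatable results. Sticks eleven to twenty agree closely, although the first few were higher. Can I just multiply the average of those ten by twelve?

What stands out is that your readings fell while all twenty sticks shared one filter and line. Condensate probably accumulated there, taking up nicotine and releasing it slowly. Your plateau would then understate both emissions and the ventilation needed. A hot cell doesn't protect the plumbing upstream, and cigarettes may not show the effect at all. Base the model on the earliest sticks through a clean path.

1. Shorten and clean the lines, and fit a new filter.

2. Watch the sample flow, and dilute enough to keep the filter from clogging. A few hundredfold may be needed, but nicotine's tail gets lost near the quantification limit, roughly 1 ppm.

3. Run at least ten sticks as a pilot. Plot each one's yield and lag, meaning nicotine's peak time minus acetaldehyde's. The peaks should initially coincide.

4. Most importantly, accept sticks from number one until just before the lag lengthens or the yield sinks, perhaps three or four. You could stop at a lag increase of more than one measurement interval, or a yield loss of more than twice the standard deviation of replicate first sticks. These thresholds are untested and the evidence for the drift is narrow, so let your pilot guide you.

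5. Compute Y = Q × ∫(C − background) dt, including the tail. Total diluted flow Q and diluted mass concentration C must refer to the same temperature and pressure. Using peak concentration gives only an upper limit.

6. Do several short runs, renewing the path each time. Average within runs, then report the mean, between-run spread and cutoff.

7. Check that cleaning restores signal and timing, and take air-only puffs to detect carryover. Compare against pads analysed by chromatography, since a fresh filter can still remove droplet nicotine.

Multiply the resulting mean in mg per stick, and its uncertainty, by twelve for your hourly source term.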